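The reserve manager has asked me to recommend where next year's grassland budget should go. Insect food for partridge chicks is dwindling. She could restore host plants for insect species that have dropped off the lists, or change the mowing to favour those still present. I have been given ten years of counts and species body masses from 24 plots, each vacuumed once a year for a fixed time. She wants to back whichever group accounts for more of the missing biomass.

My recommendation depends on how much apparent species loss would occur with no time passing. A raw partition counts overlooked species as lost, which could wrongly favour planting. Subtracting a shuffle of pooled years would remove real decline too.

So I will randomly divide each catch of N insects into A and B, drawing A's size from Poisson(N/2) and keeping both nonempty. Comparing them in both directions gives my zero-year values for loss (minus the biomass of species only in the first), gain (that of species only in the second) and shared-species change (the remainder).

I will then compare A with A and B with B across years and model each component against elapsed time, zeros included. Plot and both years get random effects, and intervals come from 1,000 subsets without repeated plot-years.

If losses deepen from their baseline, uncompensated by gains, and outweigh the shared decline, planting has the stronger case. If shared decline dominates, mowing does. Before advising her, I will refit without the zeros. I must also explain that lost species may just be too scarce to catch.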